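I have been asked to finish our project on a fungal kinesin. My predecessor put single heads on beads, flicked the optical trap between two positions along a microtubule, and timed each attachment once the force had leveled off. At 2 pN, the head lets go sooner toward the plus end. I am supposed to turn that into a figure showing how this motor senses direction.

Before drawing anything, I need to know whether the bond remembers that flick. Loading at thousands of pN/s might change how it breaks, creating asymmetry even at equal final forces. More events would only repeat the problem. The evidence comes from one dynein fragment, so I should test our kinesin directly.

I'll ramp the same preparation at 5–6 pN/s, keeping attachments that start unloaded. For each direction, I'll calculate the off-rate as measured loading rate times rupture-force density divided by surviving fraction, then overlay the old rates. If they disagree, my figure must call the asymmetry protocol dependent.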